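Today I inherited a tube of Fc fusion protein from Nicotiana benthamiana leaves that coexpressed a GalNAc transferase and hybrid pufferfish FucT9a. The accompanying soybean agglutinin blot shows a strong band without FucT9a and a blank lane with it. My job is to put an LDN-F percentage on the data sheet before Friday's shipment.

That blank lane could mean GalNAc is masked or missing. FucT9a tends to leave substantial fucosylated terminal GlcNAc beside limited LDN-F, while schistosome FucTD and FucTE silence the lectin with mostly LDN-F. This is known from just one carrier, so I must check ours.

I will release glycans with PNGase A and collect spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both products resist, but fucosylated GlcNAc is 203 Da lighter. Each gets its own estimate, as peak intensity over total glycan intensity after digestion. Until then, I will write no percentage.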